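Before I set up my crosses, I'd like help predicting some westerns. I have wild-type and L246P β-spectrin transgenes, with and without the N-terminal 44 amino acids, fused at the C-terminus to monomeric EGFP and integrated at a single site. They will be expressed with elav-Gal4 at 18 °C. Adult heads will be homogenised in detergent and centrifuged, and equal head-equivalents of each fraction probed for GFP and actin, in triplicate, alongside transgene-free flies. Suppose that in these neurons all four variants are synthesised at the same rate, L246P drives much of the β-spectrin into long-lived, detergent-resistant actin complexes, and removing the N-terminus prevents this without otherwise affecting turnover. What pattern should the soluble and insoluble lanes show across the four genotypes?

Full-length L246P should stand out, with a strong insoluble GFP band and the lowest soluble share. Full-length wild type, truncated wild type and truncated L246P should look alike, with most signal soluble and only the baseline amount in the pellet.

Because synthesis is equal, the amount of each protein depends on how long it lasts. Full-length L246P enters a long-lived pool, so it accumulates, and its soluble plus insoluble signal should exceed that of the other three. Its soluble band will probably be weaker, although it could stay near the wild-type level if the complexes exchange with free protein. Removing the N-terminus prevents this trapping, returning both distribution and total amount to about wild-type values.

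The fusions should run at roughly 290 kDa, with the 5 kDa deletion barely resolvable, and should be absent from transgene-free flies. Actin should appear in both fractions and look broadly similar across genotypes, since the trapped portion is probably a small part of all the actin in a head.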